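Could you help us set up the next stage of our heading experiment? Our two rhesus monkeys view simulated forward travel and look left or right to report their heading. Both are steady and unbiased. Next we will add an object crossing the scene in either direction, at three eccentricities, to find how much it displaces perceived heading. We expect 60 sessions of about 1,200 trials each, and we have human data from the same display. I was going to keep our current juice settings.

Change the juice rule before the first object appears. Paying for true heading can train away the measured displacement within weeks. Random, guaranteed or absent juice on ambiguous headings won't protect it, because correcting the lopsided errors elsewhere remains profitable.

Keep object-free trials mixed in, and model everything together as Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with heading x, lapse rate λ, cumulative normal Φ and noise S_c. Each object condition gets its own perceptual shift P_c, which is zero without an object. All share the decision bias D.

Seed Gaussian priors for P_c from your human data, allowing for species and daily differences. Give D a Gaussian around zero and S_c gamma priors. Start from the prior means and, after every condition has run once, update trial by trial.

Most importantly, pay rightward choices when heading exceeds the posterior mean of P_c, and leftward choices otherwise. Never add D. Overnight, refit the priors hierarchically against eccentricity.

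The track record is short, so rehearse on simulated learners with known biases and deliberately wrong priors.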